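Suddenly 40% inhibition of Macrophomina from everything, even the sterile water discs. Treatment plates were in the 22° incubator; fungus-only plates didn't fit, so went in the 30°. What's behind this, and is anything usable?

The temperature difference is almost certainly responsible. Macrophomina grows best at around 30 to 35 °C, so everything at 22 °C lagged behind the warmer controls. The water discs show that this alone accounts for your 40%.

Discard those percentages, but keep the raw measurements:

- If the water disc plates shared the treatments' medium, inoculum and timing, they are valid controls. Recalculate inhibition as 100 × (water control growth minus treatment growth) / water control growth.
- If everything really was near 40%, the new values will be near zero, meaning no detectable activity at 22 °C. Anything consistently beyond the water discs deserves a retest.
- If the colonies are still well short of the discs, keep incubating and measure again when the fungus reaches the water discs, since real inhibition may not have shown yet.

For the repeat, put everything at 28 to 30 °C, with at least three plates per treatment, shuffled positions and a known inhibitor if you have one. Check daily, because controls can fill a plate in three or four days. If space is short, run successive batches, each with its own water and fungus-only plates. Those two should now match, and only if they don't would I suspect the discs or water and replace both.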